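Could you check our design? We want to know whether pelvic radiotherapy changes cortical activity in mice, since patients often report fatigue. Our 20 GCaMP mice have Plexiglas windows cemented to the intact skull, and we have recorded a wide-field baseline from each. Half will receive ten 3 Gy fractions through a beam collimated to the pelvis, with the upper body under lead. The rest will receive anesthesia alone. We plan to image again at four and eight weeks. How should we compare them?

The usual approach compares each mouse with its own baseline, and its flaw appears when the beam crosses the implant. A course of X-rays can degrade the optics of a cemented Plexiglas window, imitating weaker brain activity in a way that shams cannot reveal. In that case you would irradiate first, implant afterwards, and rely on separate unirradiated controls.

Your beam is confined to the pelvis and the head is shielded, so the windows receive negligible dose. Keep your baselines and proceed as planned.

1. Randomize the mice, balancing sex and cage, and match anesthesia and handling across all ten sessions.
2. Image both groups at four and eight weeks with the baseline illumination and exposure.
3. Correct fluorescence for hemoglobin absorption. Compare periods of similar arousal and movement, because tired mice may rest more.
4. For each outcome, fit a mixed model with group, time, and their interaction, plus a random intercept for mouse.

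The effect you want is the mean change from baseline in irradiated mice minus the mean change in shams.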